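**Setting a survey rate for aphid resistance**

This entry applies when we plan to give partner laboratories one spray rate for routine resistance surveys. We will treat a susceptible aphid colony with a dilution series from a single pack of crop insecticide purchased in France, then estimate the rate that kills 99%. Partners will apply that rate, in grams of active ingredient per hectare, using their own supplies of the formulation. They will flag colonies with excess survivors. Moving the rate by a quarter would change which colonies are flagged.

The rate will be derived from one pack and applied with others, so an error in our pack's strength will not cancel. Among crop insecticides and fungicides marketed in France, assayed content reaches about 25% below the label and about 40% above. A weak pack would lead us to issue too high a rate and miss modest resistance. A strong one would give too low a rate and false alarms. Accurate weighing and spraying expose neither.

1. **Mix the pack and dilute three portions separately.** Repeated readings of one dilution would hide sampling and dilution errors.

2. **Measure them by chromatography against a certified standard.** This supplies a content that is independent of the label.

3. **Run a portion spiked with a known amount.** Recovery of that addition tests the assay, since analytical bias is one candidate explanation for a discrepancy.

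4. **Stop if recovery or replicate agreement is poor.** Repair the sampling or assay first, because a faulty correction would spread to every partner.

5. **Choose the content.** Retain the label value when the result lies within assay uncertainty of it, as no difference has been shown. Otherwise take the measured value and record both.

6. **Calculate each batch from that content.** Grams of product equal 1000 × R × V ÷ (D × C), for target rate R (g/ha), batch volume V (L), deposit D (L/ha) and content C (g/kg). Entering C in g/L gives millilitres.

7. **If no assay is possible, first request the lot's certificate of analysis.** Mark the rates as nominal, so that partners know we did not measure the content.

8. **Fit the mortality curve and issue the rate.** State the content it rests on. Partners' packs feed into their doses in the same way, so send these steps with the rate and ask each laboratory to follow them.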